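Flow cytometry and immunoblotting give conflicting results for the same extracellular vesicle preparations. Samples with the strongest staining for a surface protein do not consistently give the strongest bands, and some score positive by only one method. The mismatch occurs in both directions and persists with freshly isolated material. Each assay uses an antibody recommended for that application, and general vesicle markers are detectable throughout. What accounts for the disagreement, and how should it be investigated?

Most likely, the assays measure different things. Flow detects accessible, folded epitopes on the vesicles it can see or capture, while blotting detects denatured protein from everything present. Blot-only samples may contain soluble or internal protein, or vesicles that flow misses. Flow-only samples may reflect antibody aggregates, nonspecific binding or a bright subset too rare to blot. Cleavage or glycosylation can also affect the two epitopes differently.

First, rerun a few discordant samples as dilution series, matching input by the same measure in both assays, with positive vesicles and identically processed ones from knockout or other antigen-negative cells. Antibodies can stain vesicles above isotype and antibody-only controls without their target, so score flow against those negative vesicles. Loading by protein in one assay and particles in the other can scramble rankings by itself. For single-vesicle flow, compare summed fluorescence with band intensity, check that counts fall with dilution while brightness holds, and include antibody-only and detergent controls. For bead assays, test the antibody on blocked, vesicle-free beads and try another capture antibody.

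If the mismatch survives, fractionate by size exclusion and test each fraction both ways. Bands in late fractions indicate soluble protein and call for cleaner preparations. Vesicle-associated protein that resists proteinase K until detergent is added is probably internal.

For flow-only samples, load more and try nonreducing conditions, which many tetraspanin antibodies need, then a second clone. If both signals prove specific, report them separately as surface and total protein.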